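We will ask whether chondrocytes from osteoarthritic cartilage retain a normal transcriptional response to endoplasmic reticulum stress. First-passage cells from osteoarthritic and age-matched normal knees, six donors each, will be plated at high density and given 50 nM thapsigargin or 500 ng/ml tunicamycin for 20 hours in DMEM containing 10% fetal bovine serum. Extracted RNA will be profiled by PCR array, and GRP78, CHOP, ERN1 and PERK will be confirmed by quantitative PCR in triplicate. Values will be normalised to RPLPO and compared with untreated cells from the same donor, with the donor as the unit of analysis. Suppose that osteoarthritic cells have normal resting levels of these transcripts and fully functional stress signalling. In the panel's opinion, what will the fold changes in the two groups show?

Each fold change depends on a donor's resting level and induced level. With normal baselines and intact signalling, I need something else to differ between the groups before their ratios can separate.

I wonder first about death, which would not cancel if osteoarthritic cells were more fragile. It would take substantial, unequal loss to reshape the RNA pool, though. These are moderate doses, and dense chondrocytes in 10% serum should mostly survive 20 hours. CHOP induction alone would not mean they were dying.

Next I consider what the normalisation leaves behind. Untreated wells lack solvent, and stress might shift RPLPO slightly. Both effects should be small beside the induction and similar in the two groups. RPLPO would have to respond differently by disease status to create a gap, and I see no reason for that when stress signalling, passage and medium match.

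I expect clear induction of similar size in osteoarthritic and normal cells with either drug. GRP78 and CHOP should rise most, roughly severalfold to tens of fold, with smaller increases in ERN1 and PERK. The two drugs may differ in strength, but the groups should overlap within donor variation, correctly reflecting a preserved response.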